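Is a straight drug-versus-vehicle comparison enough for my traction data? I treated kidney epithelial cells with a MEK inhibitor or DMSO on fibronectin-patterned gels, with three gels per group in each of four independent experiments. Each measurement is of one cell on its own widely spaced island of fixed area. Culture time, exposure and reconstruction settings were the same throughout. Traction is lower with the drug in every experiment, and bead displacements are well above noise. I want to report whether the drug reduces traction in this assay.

Yes, the two-group comparison answers your question.

You would need more if you were measuring epithelial sheets. There, control traction can drop steeply as the last gaps close while inhibited cells stay level, so a drug's effect can change sign between roughly 80% and full coverage. That calls for testing both treatments in both states.

Your cells, however, each sit alone on an island of fixed size. They touch no neighbors and have no sheet to close, so that transition cannot be shifting your baseline.

Calculate root mean square traction under each cell, average the cells within each gel, and then average the gels within each experiment. Take ln(T_drug / T_DMSO) for each experiment. Report the mean of the four values with its 95% confidence interval, which is the mean ± 3.18 standard errors, and exponentiate to express it as a ratio. Your sample size is four, however many cells you imaged.

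If the ratio's interval lies below one, conclude that the inhibitor reduces traction in isolated cells on these islands.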